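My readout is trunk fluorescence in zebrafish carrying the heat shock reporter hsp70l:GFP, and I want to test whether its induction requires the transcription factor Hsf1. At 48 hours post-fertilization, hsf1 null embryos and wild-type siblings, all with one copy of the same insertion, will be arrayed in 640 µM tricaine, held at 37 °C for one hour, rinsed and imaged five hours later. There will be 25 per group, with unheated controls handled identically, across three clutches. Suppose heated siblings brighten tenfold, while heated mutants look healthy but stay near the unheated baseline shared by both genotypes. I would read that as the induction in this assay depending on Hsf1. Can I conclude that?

The signal starts with heat reaching the embryo, then passes through transcription, translation and GFP maturation before I see it. I need to know whether mutants could lose it along the way for a reason unrelated to Hsf1.

Embryos this small equilibrate with their medium within seconds, and tenfold brightening in siblings would show that the heating was adequate. Tricaine could stress the embryos or modify their response, but 640 µM is about 170 mg/L, an ordinary anaesthetic dose, and both genotypes get it. Induction by the drug or handling alone would appear in the unheated controls. Any interaction with heat is part of this assay, which is all my claim covers.

Next is the template. Everyone carries one copy of the same insertion, so dosage and position are matched. Sporadic silencing would not plausibly track genotype through groups of 25 and three clutches, and the shared baseline means the fold changes aren't distorted by different starting values.

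Could mutants make the transcript but fail to turn it into light? With less chaperone protection, they might resume translation more slowly or fold GFP less well. But they have five hours to recover from one hour at 37 °C, ample for GFP maturation, and the protein is stable once formed. Erasing nearly all of a tenfold rise that way would take a severe, sustained failure of protein production, which fits poorly with healthy-looking embryos. It would also still be a consequence of lacking Hsf1. It would matter for a claim about direct action at the promoter, but I am only claiming dependence.

Finally, the light has to be recorded. I am imaging the same region at the same age, away from the lens and its heat-independent hsp70l expression, and healthy trunks exclude gross tissue loss as the reason for dimness.

None of these undermines the reading. I'll go ahead as planned and, given that result, conclude that reporter induction in this assay depends on Hsf1.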